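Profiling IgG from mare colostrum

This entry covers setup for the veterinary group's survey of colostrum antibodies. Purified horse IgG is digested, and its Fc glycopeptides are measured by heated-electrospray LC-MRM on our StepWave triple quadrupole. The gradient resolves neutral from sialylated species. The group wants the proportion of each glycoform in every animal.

1. Under a sialylated peak, integrate the parent (P) and the form missing one sialic acid (D). Track D/(D + P), which estimates breakage in the source.

2. Change desolvation temperature, gas flow and capillary voltage factorially, with replicated midpoints. The first two especially can drive breakage, even when a cone sweep looks flat.

3. Keep the combination that minimizes the ratio with sufficient signal, since breakage understates sialylation.

4. Check whether cone or offset moves the ratio, because evidence from one backbone may not extend to horse glycopeptides.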